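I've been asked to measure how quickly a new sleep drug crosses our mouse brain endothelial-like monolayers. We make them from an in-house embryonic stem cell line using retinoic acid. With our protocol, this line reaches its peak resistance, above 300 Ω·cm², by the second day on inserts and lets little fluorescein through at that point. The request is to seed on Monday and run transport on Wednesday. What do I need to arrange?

Mouse cells and a Wednesday assay make me think of ESC-D3. Brain endothelial-like cells made from that line with retinoic acid haven't reached half their final resistance by day 3, and they level off around day 7 at roughly 400 Ω·cm². With those, I'd be dosing an incomplete barrier and would need to move the booking to the following week.

Our line, though, is already at its peak by day 2, with high resistance and little leakage. Its barrier has formed by then, so there is nothing to wait for. Extra days would cost medium and might take me past its best period.

That leaves the ordinary preparations.

Before Monday, I'll coat the inserts with our usual collagen IV and fibronectin, including a spare that will get no cells. I need enough for drug replicates and for sister inserts to receive fluorescein.

On Monday, I'll seed at our established density and keep retinoic acid as the protocol specifies. The day-2 timing belongs to this line under these conditions, so I'll leave them alone. On Tuesday, I'll change the medium.

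On Wednesday, I'll read resistance first, take off the value for the cell-free spare and multiply by membrane area. Inserts at 300 Ω·cm² or more go into the assay. The fluorescein wells will serve as the routine leak check for the batch.

Then I'll put the drug in the upper chamber and collect timed samples from the lower one, correcting for what each sample removes. I'll take the slope of accumulated drug against time over the linear stretch and divide it by membrane area and starting concentration. That gives the apparent permeability I've been asked for.

The requested schedule suits these cells. I'm booking the resistance meter and the drug analysis for Wednesday.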